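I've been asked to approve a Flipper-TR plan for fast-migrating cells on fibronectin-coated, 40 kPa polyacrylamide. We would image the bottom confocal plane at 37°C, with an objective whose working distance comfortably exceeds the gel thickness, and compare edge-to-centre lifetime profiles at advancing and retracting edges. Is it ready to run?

Focusing through the gel is the obvious worry, but the objective has room to spare. What makes me pause is the outline, where a slice can collect neighbouring material along with its target, much as a flattened image counts cells lying on an epithelium as members of it.

For that mixing to raise the lifetime, the neighbours have to read differently. On glass they do: adhered membrane is about 0.25 ns below free membrane, which probably explains the actin-independent, 1–2 µm rim seen there even at retracting edges.

Our cells are on polyacrylamide, though, where that difference isn't evident between 0.1 and 50 kPa. Stiffer gels still support lateral gradients, so the question remains worth asking. I'll approve the plan without a rim correction. We'll classify edges at ±0.2 µm/min, bin lifetime from the outline to at least 10 µm inward, and compare the profiles directly.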